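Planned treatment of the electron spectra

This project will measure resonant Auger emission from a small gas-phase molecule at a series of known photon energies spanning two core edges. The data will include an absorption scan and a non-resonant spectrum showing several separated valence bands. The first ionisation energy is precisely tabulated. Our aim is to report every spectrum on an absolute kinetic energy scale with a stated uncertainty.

Envelope stability will determine the reference band. The tabulated origin will calibrate the non-resonant spectrum, but will be used on resonance only if clearly identifiable. Nuclear motion before decay can bury it, and misassignment would inflate kinetic energies by a vibrational quantum or more, typically one to a few tenths of an eV.

Each isolated one-hole band will be compared with its non-resonant counterpart at every photon energy, with resolution matched and height and offset free. The least changed band with a measurable, distinct peak will be adopted, even if broader. That same peak's non-resonant binding energy defines BE_ref, and its measured resonant position defines KE_ref. Each axis will receive the additive correction Δ = (hν − BE_ref) − KE_ref.

Because the supporting evidence is qualitative and limited to one molecule, selection will be repeated at each edge. At fixed settings, Δ should not track absorption, and only broadening and hot bands should appear below the adiabatic threshold. Uncertainties will include reference precision and residual distortion. Without a stable band, we will use a calibrant gas under identical analyser settings.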